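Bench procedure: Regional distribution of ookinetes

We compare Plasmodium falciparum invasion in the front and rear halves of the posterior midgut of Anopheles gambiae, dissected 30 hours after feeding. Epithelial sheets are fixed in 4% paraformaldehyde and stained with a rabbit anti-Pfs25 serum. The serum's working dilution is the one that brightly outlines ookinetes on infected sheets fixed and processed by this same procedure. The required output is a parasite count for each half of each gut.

Fixed sheets mislead when the antibody no longer recognises its target after fixation. This apparently happens with anti-Pfs25 clone 32F71 and paraformaldehyde, and uninfected controls cannot reveal it. Our serum was titrated on infected sheets fixed in the same way, so it is already known to bind. Follow the standard procedure.

1. Open each gut lengthwise and rinse away the bloodmeal, so that free ookinetes are not mistaken for invaders. Keep a short piece of hindgut attached to identify the rear.

2. Fix for the usual time, because the working dilution was established under those conditions.

3. Block and permeabilise, then apply the serum and fluorescent secondary antibody, washing after each. Permeabilisation lets antibodies reach parasites inside cells.

4. Process uninfected sheets alongside to show nonspecific staining.

5. Mount in a known orientation and image the full thickness, so that deeper parasites are included.

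6. Count each parasite once and record its half of the gut. Compare halves within each mosquito, since infection loads vary widely between individuals.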